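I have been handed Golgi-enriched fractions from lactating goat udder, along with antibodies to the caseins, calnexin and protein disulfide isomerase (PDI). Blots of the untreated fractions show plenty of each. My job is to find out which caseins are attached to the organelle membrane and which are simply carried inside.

These organelles are packed with casein, so pH 11.2 carbonate could leave luminal protein that floats with membranes. I need to disperse the micelles while opening the vesicles. I'll incubate for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, then pellet, wash and float the membranes through 60/40/10% sucrose. Support comes from qualitative rat blots, so before trusting any goat casein band, I'll confirm that calnexin floats and essentially all PDI is released.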